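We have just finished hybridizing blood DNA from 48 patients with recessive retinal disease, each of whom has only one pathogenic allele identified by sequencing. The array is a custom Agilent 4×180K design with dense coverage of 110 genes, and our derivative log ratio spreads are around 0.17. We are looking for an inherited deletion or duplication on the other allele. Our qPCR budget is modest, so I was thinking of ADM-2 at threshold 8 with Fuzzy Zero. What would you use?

Use threshold 6 with Fuzzy Zero off, and shorten your qPCR list by looking at individual probe heights. A missing allele may span just two to five probes. Because the score grows with the square root of probe count, such events often pass narrowly, while broad, low artifacts pass easily. Threshold 8 could cost about half your real calls, and Fuzzy Zero also removes real ones.

With centralization and GC correction enabled, collect intervals having at least two probes and an absolute mean log2 ratio over 0.3. Retain those in which a third or more of the probes reach −0.8 for a deletion or +0.5 for a duplication. For three-probe intervals, insist on two.

Next, read all profiles with a colleague, paying particular attention to each patient's candidate gene even when nothing was called. Spend your qPCR budget on candidates that stand out from their flanks.

Treat these cutoffs as provisional, since the evidence for them is limited. Try them on known single-exon variants and previously refuted calls, and loosen them if real variants fall short.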